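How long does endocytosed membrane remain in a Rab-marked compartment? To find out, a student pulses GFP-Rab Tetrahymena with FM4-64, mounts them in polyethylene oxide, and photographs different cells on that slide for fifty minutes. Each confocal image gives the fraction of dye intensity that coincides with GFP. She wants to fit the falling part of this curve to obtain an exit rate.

Begin with what contributes to the score. Let E be the dye intensity in normal compartments and C the part coinciding with GFP. The desired fraction is M = C/E.

Immobilized Tetrahymena can also develop apparent multivesicular phagosomes, which contribute dye intensity P. If they have no green signal, the observed fraction is

C/(E + P) = M(1 − f), where f = P/(E + P).

Affected cells grow more frequent under the coverslip, particularly in polyethylene oxide. Were f to climb from zero to one half, the curve would halve even with M constant. A fit would call that exit. This is an algebraic prediction, as the structures have only been described qualitatively.

Recovering M requires keeping f near zero. She should keep the labeled culture in suspension and mount a fresh aliquot for each time point. With GFP hidden, she should search each cell's depth for large stained bodies containing smaller vesicles, recording only cells with few or none under a preset rule. She can then fit those scores. Comparing fresh and old mounts at equal times after labeling will show how much decline mounting itself contributes.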